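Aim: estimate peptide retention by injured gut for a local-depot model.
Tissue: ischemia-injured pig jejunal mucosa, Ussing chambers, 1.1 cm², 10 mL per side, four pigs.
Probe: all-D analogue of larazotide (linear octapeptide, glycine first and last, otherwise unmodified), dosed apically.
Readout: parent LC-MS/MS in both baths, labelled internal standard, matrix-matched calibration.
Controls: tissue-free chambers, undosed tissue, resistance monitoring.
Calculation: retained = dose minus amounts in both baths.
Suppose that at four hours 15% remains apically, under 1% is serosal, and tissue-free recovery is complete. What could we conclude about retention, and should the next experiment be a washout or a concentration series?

Your subtraction would put about 84 to 85% of the dose in the tissue. Complete tissue-free recovery argues against adsorption to the chamber or instability in buffer, and the internal standard and matched calibration make ion suppression an unlikely explanation. So the parent really does disappear when mucosa is present. Calling that retention, however, requires that the tissue hasn't converted it into something your assay cannot see.

The all-D design seems to cover that, except that glycine has no D form. Larazotide is Gly-Gly-Val-Leu-Val-Gln-Pro-Gly, so your analogue keeps the same free N-terminal Gly-Gly and the same C-terminal glycine. The core should resist proteolysis, and neighbouring D residues may slow attack at the ends, but protection there isn't assured, and labs' findings on whether such glycines get clipped are mixed. Jejunal brush border is rich in exopeptidases, and injured cells can release more into the bath. Removing a single glycine would make the molecule invisible to a parent-only method, and your calculation would score it as retained. Neither tissue-free chambers nor undosed tissue tests this, and resistance only reports on the barrier.

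The size of the loss adds to my doubt. Mucosa of 1.1 cm² and roughly a millimetre thick occupies about 0.1 mL. Holding 85% of the dose there would mean a concentration around 85 times the starting bath and over 500 times the final one. Strong binding could do that, but it is a lot to ask of a small peptide with little net charge. Cleavage over four hours is a serious alternative, though these numbers don't prove it.

You could therefore conclude only that there is tissue-dependent loss of parent with little intact serosal transfer. A concentration series could show saturation from either binding or enzymes, and an empty washout could mean either tight binding or destruction.

Before either, measure intact parent in extracts of the dosed mucosa, including its mucus, quenching promptly and correcting for spike recovery. If it accounts for much of the deficit, proceed to washout to test release. If little is there, drop the depot estimate and investigate terminal cleavage.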